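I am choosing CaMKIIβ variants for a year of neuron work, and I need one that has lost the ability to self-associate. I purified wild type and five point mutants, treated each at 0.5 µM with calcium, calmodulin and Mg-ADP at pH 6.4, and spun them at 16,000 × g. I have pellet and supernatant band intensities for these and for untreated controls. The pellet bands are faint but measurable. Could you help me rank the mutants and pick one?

A pellet band contains only what sediments during the spin, so its intensity reflects how fast clusters sink as well as how much kinase has clustered. Induced β clusters largely stay suspended at 16,000 × g, probably because they are smaller or looser than those of α. Your data could therefore make a normal mutant look defective. Repeat the measurement before ranking.

1. Pre-clear all six stocks at 100,000 × g for 45 min at 4 °C.
2. Induce as before for 5 min at room temperature. Give each protein a pH 7.4 EGTA control without calcium, calmodulin or ADP.
3. Spin equal volumes at 100,000 × g for 30 min at 4 °C. Run duplicates at 16,000 × g, including α as a positive control.
4. Calculate pellet/(pellet + supernatant), and report the induced value, control value and their ratio.

Once wild type shows a clear increase at high speed, choose a mutant that repeatedly stays near its own largely soluble control. One that responds only at the higher force still self-associates.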